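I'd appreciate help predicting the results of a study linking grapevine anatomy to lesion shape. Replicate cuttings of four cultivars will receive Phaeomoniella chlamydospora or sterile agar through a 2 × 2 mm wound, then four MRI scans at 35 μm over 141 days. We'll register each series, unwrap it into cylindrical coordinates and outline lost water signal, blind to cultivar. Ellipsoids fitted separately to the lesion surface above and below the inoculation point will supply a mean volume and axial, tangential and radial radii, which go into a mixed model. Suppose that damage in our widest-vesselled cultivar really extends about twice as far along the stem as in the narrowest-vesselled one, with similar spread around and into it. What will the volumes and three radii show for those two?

I'll start with what each step does to the wood and its image. The wound admits air, and wide vessels could empty over a greater distance even without fungus. But a 2 × 2 mm wound exposes few vessels, sterile agar adds little beyond temporary moisture, and each cultivar's controls will reveal that contribution. I wouldn't expect it to erase a twofold difference.

Next I wonder about forcing a streaky lesion into an ellipsoid. The fit will smooth ragged edges and may shorten thin tips or enclose some healthy wood. To hide the effect, though, it would have to underestimate length about twice as severely in one cultivar as in the other. If one lesion is roughly a stretched version of the other, the proportional errors should be similar and largely cancel. Fitting above and below the wound separately accommodates the most obvious asymmetry. Unwrapping distorts widths with depth but leaves axial distance alone, so I would just convert angles back to millimetres, particularly if stem diameters differ.

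Finally, the scan covers a limited length of stem. A lesion running out of view would have a poorly constrained axial radius, probably compressing the contrast. The 35 μm resolution doesn't tell me the axial coverage, so I have no particular reason to assume clipping, and it is easily checked by confirming that normal signal returns before both ends of the stack.

I therefore expect the widest-vesselled cultivar to show an axial radius about twice that of the narrowest, with similar tangential and radial radii. Since ellipsoid volume is 4π/3 times the product of the three radii, its mean volume should also be about double. The mixed model should place the cultivar difference in axial radius and volume, most clearly at the later scans.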